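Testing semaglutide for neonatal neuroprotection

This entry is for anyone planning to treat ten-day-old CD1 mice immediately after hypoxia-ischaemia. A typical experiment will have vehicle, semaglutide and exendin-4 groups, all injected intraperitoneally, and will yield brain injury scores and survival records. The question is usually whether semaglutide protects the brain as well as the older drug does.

1. Give semaglutide once at 0.25 µg/g, together with 2 mg/g oral glucose. This prevents the hypoglycaemia that otherwise starts within 30 minutes and is still present a day later, and it gives protection comparable to exendin-4. Keep the glucose even at this dose. Subcutaneous injection also causes hypoglycaemia, so it is no substitute.

2. Reserve 0.5 µg/g for exendin-4, given four times, 12 hours apart. That amount of semaglutide leaves injury scores unimproved and, in practical experience, kills extra pups.

3. Include injured pups given vehicle plus glucose, so that any effect of the supplement is not credited to the drug.

4. Read blood glucose 30 minutes, 2 hours and 24 hours after injection. No best schedule for repeat glucose is known, so follow these readings.

5. Tabulate deaths by group and report survivors separately, because maximum scores assigned to dead pups can erase an average benefit.

6. Consult the readings before accepting a null result, since they determine the next move. If drug and vehicle groups are equally low, inspect surgery and feeding. If both are normal, investigate other toxicity, exposure, timing and power. If treated pups are lower, reduce the dose, supplement glucose and confirm recovery.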